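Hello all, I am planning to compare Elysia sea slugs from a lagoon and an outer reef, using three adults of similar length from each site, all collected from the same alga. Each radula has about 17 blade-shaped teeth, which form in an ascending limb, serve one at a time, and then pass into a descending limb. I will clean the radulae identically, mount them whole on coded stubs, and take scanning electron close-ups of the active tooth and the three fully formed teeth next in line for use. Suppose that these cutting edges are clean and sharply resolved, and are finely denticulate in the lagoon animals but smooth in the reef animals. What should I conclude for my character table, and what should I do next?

The first question is whether anything besides ancestry could make one set of edges smooth. Wear could blunt the active tooth, but not the three unused teeth behind it. Alkali or bleach can erode teeth as well as remove tissue, and a conductive coat can bury fine relief, but identical preparation and sharply resolved edges make a site-specific artefact unlikely. Similar adult lengths weaken an explanation based on growth stage, and coding deals with scoring bias. The difference is very probably real.

The shared alga appears to exclude diet, but it establishes only where each slug was on the day of collection. A tooth's shape is fixed when it is secreted, and the active tooth and its successors are the oldest in the ascending limb. They therefore record one short, earlier period. From general knowledge of sacoglossans, tooth form can change with food in some species, although whether these denticles do so is unknown. If slugs at one site recently moved from another host, all three could carry teeth made on that diet. Agreement among four neighbouring teeth would not reveal this.

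The same growth pattern offers a test. Each radula is a time series, with older teeth retained in the descending limb and the newest at the start of the ascending limb, and the whole mounts already hold that series. A recent host change could appear as young teeth converging between sites, or as a switch along one row. Smoothness at either extreme needs care, since old teeth may be worn and the youngest unfinished. Denticles anywhere in a reef radula would be much harder to explain away.

The table should record denticulate in three lagoon animals and smooth in three reef animals at the positions examined, with diagnostic value marked provisional. The next step is to return the coded stubs to the microscope and score every visible tooth in order. A switch among intact, finished teeth would disqualify the character as fixed, while uniform rows would support a persistent population difference, without yet showing that it is inherited.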